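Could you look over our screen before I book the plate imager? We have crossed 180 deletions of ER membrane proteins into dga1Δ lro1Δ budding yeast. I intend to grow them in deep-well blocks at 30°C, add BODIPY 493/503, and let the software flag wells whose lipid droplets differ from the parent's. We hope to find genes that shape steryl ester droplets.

Grow the blocks at 37°C for 24 hours. At 30°C this background makes so few small droplets that even losing seipin, a central assembly factor, barely registers, so your software could pass over real hits. Warmth raises steryl ester content and droplet number, making the seipin defect pronounced.

Put the parent and sei1Δ on every plate, keep a 30°C duplicate, and confirm that cultures reach stationary phase alive. Score whole size distributions. Accept negatives only where the parent gains droplets and sei1Δ stands out. Other genes may respond differently from seipin.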